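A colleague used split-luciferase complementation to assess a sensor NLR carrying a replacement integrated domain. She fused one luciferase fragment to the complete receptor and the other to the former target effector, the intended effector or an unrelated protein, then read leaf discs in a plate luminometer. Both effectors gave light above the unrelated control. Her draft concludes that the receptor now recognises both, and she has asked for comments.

Comparing luminescence with an unrelated protein is standard practice, but it only shows that an effector gets close to some part of the receptor. As in co-IP, the former target could be held by regions that were never exchanged, without binding the inserted domain or activating anything. The claim of dual recognition is therefore premature.

The plate needs a receptor whose integrated domain has been cut out, and future designs should include one from the start. She should keep the tag position constant, read original, swapped and deleted receptors with both effectors, and confirm accumulation by immunoblot. Light from the deletion would show that the domain is dispensable for association. Darkness would be less conclusive, since deletion can reposition the luciferase fragments. Gel filtration with the purified insert will address direct binding.

Her conclusion should then rest on helper-dependent cell death, with effector-free and helper-free patches alongside. If only the intended effector kills tissue, she should report a switch, however bright the other wells are. Precedent for such residual association is slim, which makes her own controls essential.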